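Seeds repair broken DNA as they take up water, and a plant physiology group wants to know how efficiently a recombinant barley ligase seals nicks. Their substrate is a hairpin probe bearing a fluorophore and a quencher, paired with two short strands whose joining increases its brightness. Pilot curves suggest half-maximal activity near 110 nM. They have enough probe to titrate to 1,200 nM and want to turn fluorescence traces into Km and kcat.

Begin with what the instrument sees. Let a and b be the fluorescence per nM of nicked and sealed probe. With starting substrate S and product P,

F = background + a(S − P) + bP,

so v = (dF/dt)/(b − a). Obtain a and b from dilution series, building the sealed standard with one continuous strand.

This assumes that product brightens immediately. If only an amount B has brightened so far, the calculation returns dB/dt, which initially falls short of dP/dt. Such a delay can appear above roughly 300 nM probe. Standards read at equilibrium cannot be assumed to correct it.

Write the measured rate as

v(apparent) = g(S) × Vmax × S/(Km + S),

where g is one for prompt reporting and declines as the lag grows. Ignoring g should bias Vmax and Km downward, while an inhibition term would absorb it as a false Ki. The design must therefore stay where g is one.

1. Measure 11, 22, 45, 75, 110, 150, 190 and 225 nM in triplicate, with saturating ATP and about 1 nM ligase, lowering enzyme if depletion is rapid.
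2. Probe g at 300, 600 and 1,200 nM, because the threshold has little evidence behind it and its cause is unconfirmed. Cut off safely below any lag or falling rate.
3. Test a downturn with a readout that has no g. Ligate end-labelled, quencher-free DNA across the range under identical conditions, stop early and run a urea gel. Since P = fraction ligated × S, compare that quantity. Only a fall here supports inhibition. Lag-free high wells that agree with the gel can stay.
4. Fit the valid rates with g = 1, compute kcat = Vmax/[E], and state what was omitted and why.

At S = 2Km, v is two-thirds of Vmax, so the plateau is extrapolated. Confirm that removing the top retained point changes little. Should Km approach the ceiling, measure gel time courses instead.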